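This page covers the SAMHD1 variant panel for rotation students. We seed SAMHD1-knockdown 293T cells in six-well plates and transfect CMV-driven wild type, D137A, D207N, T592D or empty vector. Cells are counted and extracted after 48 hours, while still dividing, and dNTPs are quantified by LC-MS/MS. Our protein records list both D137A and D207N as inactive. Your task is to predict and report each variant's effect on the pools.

Each measured pool reflects synthesis, consumption and whatever hydrolysis SAMHD1 achieves inside the cell. A protein with faulty activation can look dead after purification yet still work when overexpressed, so the two "inactive" entries need different predictions.

1. Sort the variants by defect before predicting. D207N breaks catalysis and should resemble empty vector. D137A weakens allosteric activation and should land between empty vector and wild type. T592D mimics phosphorylation and should resemble wild type. Treating D137A as dead would tend to overestimate its remaining pool.

2. Assign D207N as the hydrolase-dead control, and blot a parallel well to match expression. This is the most important choice, because conditions that might assist activation cannot mend an active site.

3. Run a pilot plate. The expected order has limited support, findings elsewhere are mixed, and the size of the D137A effect must be established with our cells.

4. Convert each dNTP to pmol per million cells, then calculate R = (empty vector − mutant) / (empty vector − wild type). This places no depletion at zero and wild-type depletion at one. It does not give relative turnover, since other processes also set the pool.

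5. Repeat with independent transfections and compare each mutant against both vector and wild type. A claim of partial depletion needs both comparisons.

6. Confirm that D207N has R close to zero, and recheck the ranking by single-nucleotide incorporation. These checks help expose transfection effects and measurement artifacts.

7. Follow up residual depletion with a plasmid titration toward endogenous expression and a repeat in knockout cells. The first tests compensation by abundance, and the second tests help from native subunits. Neither explanation is proven.

8. Assay phenotypes such as LINE-1 restriction separately, because variants with similar pools can behave differently. Limit your report to overexpression in cycling cells.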